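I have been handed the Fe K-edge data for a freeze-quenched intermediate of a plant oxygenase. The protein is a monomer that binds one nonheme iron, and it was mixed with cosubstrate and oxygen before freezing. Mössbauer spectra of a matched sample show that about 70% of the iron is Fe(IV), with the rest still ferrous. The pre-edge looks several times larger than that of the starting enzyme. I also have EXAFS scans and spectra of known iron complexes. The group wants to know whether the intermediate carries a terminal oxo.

Before I credit an oxo with this intensity, what else could produce it? A pre-edge grows through 3d–4p mixing, which any short, covalent, unevenly arranged Fe–O bonds will promote. That causes trouble in diiron(IV) sites, where distorting a closed bis-μ-oxo core can raise the calculated area about fourfold with no terminal oxo. For such a site I would need the Fe–Fe distance and a Mössbauer test of whether the irons are equivalent.

This protein is a monomer with one iron, though. It has no bridged core to distort, so I can go ahead with the ordinary comparison against references.

1. I will calibrate the energy against iron foil and compare successive scans, discarding any that show photoreduction.

2. I will subtract the background and normalize the edge jump identically for the intermediate, starting enzyme, and references.

3. I will remove the ferrous contribution by subtracting 0.30 times the starting spectrum and dividing the remainder by 0.70. This matters because unreacted enzyme dilutes the feature I want to measure.

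4. I will fit the pre-edge peaks and rising edge over the same window for every sample. I will vary the baseline and Fe(IV) fraction within reason, and allow at least 10% error in area.

5. I will compare area, shape, and intensity-weighted energy with those of mononuclear references with and without a terminal oxo, matching spin state and coordination number as closely as possible. The weighted energy is the sum of each peak's area times its energy, divided by the total area.

6. I will check the EXAFS for a short Fe–O distance, a little over 1.6 Å.

If the corrected pre-edge resembles those of the oxo references and the short bond is present, I will report a terminal Fe(IV)=O.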